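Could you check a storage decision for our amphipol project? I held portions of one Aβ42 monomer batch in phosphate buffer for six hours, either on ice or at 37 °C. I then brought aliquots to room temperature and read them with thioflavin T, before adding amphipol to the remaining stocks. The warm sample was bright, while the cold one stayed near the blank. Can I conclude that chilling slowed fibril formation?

Yes, read the fluorescence as usual. A weak signal can mislead when fibrils grow alongside amphipol or another additive that might bind them and keep the dye out. You measured your aliquots before any polymer went in, so both contained only peptide, buffer and dye, and you read them at the same temperature.

Subtract the buffer-plus-dye blank, average your replicates, and compare the two conditions. Report that chilling reduced fibril formation over those six hours, and keep your working stock on ice.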